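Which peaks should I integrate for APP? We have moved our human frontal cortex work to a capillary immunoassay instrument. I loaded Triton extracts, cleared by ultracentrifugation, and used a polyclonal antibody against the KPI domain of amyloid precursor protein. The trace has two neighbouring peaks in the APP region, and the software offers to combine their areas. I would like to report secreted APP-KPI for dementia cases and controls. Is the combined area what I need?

**Best answer:** Keep the areas separate. On cortex gels, anti-KPI can reveal a lower species, around 100 kDa, that sAPPα and sAPPβ antibodies both miss. Immature APP and APLP2 are candidates. Capillaries do not change what your antibody binds, so combining peaks could inflate your values and distort the comparison.

The evidence comes from one antiserum on conventional blots, and apparent sizes shift in capillaries, so assign the peaks yourself. Run one pooled extract with anti-KPI, cleavage-specific anti-sAPPα and cleavage-specific anti-sAPPβ in adjacent capillaries. Overlay the traces and select the KPI peak matching the upper sAPPα peak. The lower sAPPα peak comes from APP695, which has no KPI domain, so a match there proves nothing. Integrate the selected peak down to the valley, normalise to total protein, and log the other as unidentified.

Also, Triton keeps full-length APP in the supernatant however hard you spin, and it can share your upper peak. Call the result pooled APP-KPI. To address secretion, quantify the upper peak from each cleavage-specific antibody.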